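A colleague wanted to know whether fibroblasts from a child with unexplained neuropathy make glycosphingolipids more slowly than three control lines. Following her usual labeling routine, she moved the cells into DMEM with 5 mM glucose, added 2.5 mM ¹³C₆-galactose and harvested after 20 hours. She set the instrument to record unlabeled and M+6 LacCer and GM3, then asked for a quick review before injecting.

I recommend repeating the labeling in regular 25 mM glucose DMEM with the same tracer concentration. Less competing sugar sounds helpful, but fibroblasts reportedly label far less well in low glucose, as they do without any. The size of that penalty is undocumented; parallel 24-hour wells at 0, 5 and 25 mM would reveal it.

Also add M+12 transitions, with singly charged precursors at unlabeled m/z + 12.04, and sum both labeled forms. Even with abundant glucose, the tracer reaches both hexoses, so the present settings would overlook most labeled product.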